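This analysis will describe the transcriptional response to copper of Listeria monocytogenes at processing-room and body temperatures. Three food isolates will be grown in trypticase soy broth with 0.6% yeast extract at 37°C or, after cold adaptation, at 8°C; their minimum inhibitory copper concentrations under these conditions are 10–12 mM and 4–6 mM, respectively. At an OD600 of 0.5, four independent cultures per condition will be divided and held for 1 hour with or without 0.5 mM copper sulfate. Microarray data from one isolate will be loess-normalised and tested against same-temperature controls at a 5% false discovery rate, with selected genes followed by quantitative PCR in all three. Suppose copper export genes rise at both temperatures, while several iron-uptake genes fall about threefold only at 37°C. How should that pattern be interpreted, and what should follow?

The array reports relative transcript abundance, which reflects both synthesis and decay, so let's ask what could move it besides copper sensing. Slower growth is one candidate. But 0.5 mM is only about 4–5% of the inhibitory concentration at 37°C and 8–13% at 8°C, in a rich broth that binds much of the metal. Substantial inhibition within an hour is unlikely. The dose is also relatively harsher in the cold, so general toxicity poorly explains a fall seen only in the warm. Had we merely slowed growth, we would expect broad changes in ribosomal and stress genes, with no particular reason for copper exporters to rise.

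Could we be missing an iron response at 8°C? An hour is about a generation at 37°C but roughly a tenth of one in the cold. Export induction shows that the cold cells sense copper and transcribe in time, although a secondary response could lag. A threefold fall needs about 1.6 transcript half-lives even after complete shut-off, so cold half-lives would have to approach an hour or more to hide most of it. Slower turnover could plausibly blunt the fall, which limits our claim to this time point. We should also check that these genes are above background in cold controls, since already silent genes cannot fall.

We can therefore interpret the pattern as copper export at both temperatures, with an additional adjustment of iron homeostasis at 37°C within the first hour. Increased repression by Fur is a reasonable hypothesis, though we have not shown it. Next we test the copper-by-temperature interaction directly and run quantitative PCR on exporters and iron-uptake genes in all three isolates, using reference genes stable at both temperatures. Later 8°C samples, say at 4 and 12 hours, will separate a delayed response from an absent one, and cellular copper and iron measurements will begin to address the mechanism.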